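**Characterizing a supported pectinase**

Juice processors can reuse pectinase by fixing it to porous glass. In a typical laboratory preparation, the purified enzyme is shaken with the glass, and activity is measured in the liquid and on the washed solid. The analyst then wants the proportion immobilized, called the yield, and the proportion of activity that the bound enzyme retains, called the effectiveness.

Analysts usually equate lost soluble activity with binding, yet shaking with a carrier can inactivate unbound enzyme even when a carrier-free control is stable. Yield may then appear roughly doubled and effectiveness halved.

For pure enzyme, both should rest on protein. With P₀ offered, P₁ remaining in liquid and washes, and no precipitate, yield is (P₀ − P₁)/P₀. Effectiveness is the solid's activity divided by [(P₀ − P₁) × initial specific activity]. Because few systems have been examined, check each for the warning sign, a fall in the liquid's activity per milligram.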